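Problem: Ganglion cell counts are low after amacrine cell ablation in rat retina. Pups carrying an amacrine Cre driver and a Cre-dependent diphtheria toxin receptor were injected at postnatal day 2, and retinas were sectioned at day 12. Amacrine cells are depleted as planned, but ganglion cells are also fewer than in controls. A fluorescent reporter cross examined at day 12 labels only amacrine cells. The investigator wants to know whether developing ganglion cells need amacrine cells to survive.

Possible cause: The toxin may have killed ganglion cells directly. A recombined cell keeps its altered DNA, but it does not always keep detectable fluorescence, and a trace of receptor can make it sensitive. Ganglion cells that look negative on day 12 could have been targets on day 2.

What to do:

1. Examine undosed reporter retinas on day 2. This is the most important check. Identify each cell class with a marker, compare against Cre-negative tissue for background, and regard even weak label as a warning. Include the brain regions that ganglion cells innervate. Label indicates risk, although it does not guarantee death.

2. Collect dosed and control retinas every day through day 12, and stain for dying cells and gathering microglia. Unintended death can crest five or six days after dosing and then disappear, so sampling only the beginning and end can miss it. Match ages closely, because the young retina also has normal developmental death.

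3. Count survivors in every nuclear layer, using strips of fixed width at matched distances from the optic disc. For each class, calculate 100 × ablated count / control count. The controls should be Cre-negative littermates that also received toxin.

4. Judge specificity using cell classes that were unlabeled on day 2.

5. Remove amacrine cells without this driver, for example by independently targeted receptor delivery, and recount ganglion cells.

6. Remove any unintended population on its own, to test whether its loss explains other changes you plan to report.

Interpretation: Assign an effect to amacrine loss when step 5 reproduces it and step 6 does not. If ganglion cells were labeled at dosing, direct killing is a strong candidate, though lost connections could add to it. The delay quoted here comes from limited evidence in one mouse driver, so let your daily series establish the timing in rats.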